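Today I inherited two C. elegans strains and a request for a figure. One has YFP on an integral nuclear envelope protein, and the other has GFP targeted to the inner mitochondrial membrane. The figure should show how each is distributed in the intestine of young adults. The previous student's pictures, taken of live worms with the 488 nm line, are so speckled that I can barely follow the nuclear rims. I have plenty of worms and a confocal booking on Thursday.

The speckles are likely the gut's own fluorescent granules, so adjusting contrast would cost me the faint rims as well. Briefly fixing in 95°C water should almost erase that background, but I must decide strain by strain.

The envelope protein is a good candidate, since anchored nuclear membrane reporters generally withstand the heat. The mitochondrial strain stays live. Even inner membrane reporters there become dim or disordered, as do soluble, peripheral membrane and nucleoplasmic ones.

For the YFP strain, I'll rinse in S medium, leave a tiny volume, add about 1 ml of the hot water, and then cool straight away. I'll use the least time that quenches the granules, testing from a few seconds up to a minute. Levamisole stays out of that tube because it can leave the nuclei elongated.

With so little evidence behind this, Thursday must include live siblings and untagged worms, treated and untreated, all at one setting. I want dark untagged guts and rims that match the live ones. A rounder lumen will be an effect of my preparation.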